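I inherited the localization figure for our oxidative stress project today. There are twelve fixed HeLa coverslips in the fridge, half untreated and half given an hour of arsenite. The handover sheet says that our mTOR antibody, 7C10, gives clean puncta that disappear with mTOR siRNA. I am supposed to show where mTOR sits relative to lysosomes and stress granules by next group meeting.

What does that siRNA control buy me? It says the visible puncta are specific, but says nothing about mTOR that 7C10 fails to see. This clone shows the lysosomal pool and can miss the granule pool, so half my figure needs another antibody.

I will try to borrow Santa Cruz sc-1549-R, which stains mTOR in granules. Simply switching to it could make me overlook lysosomes, so I need both. They are both rabbit, which means sister coverslips for each condition: 7C10 with LAMP1, and sc-1549-R with G3BP1.

Another pair goes to Raptor. It should leave lysosomes for granules after arsenite, so I must avoid labeling the remaining lysosomal mTOR as mTORC1.

For each stain, I will divide intensity inside the marker mask by intensity in adjacent cytoplasm. The antibodies get separate plots, with no percentages of total mTOR.

Support for their different preferences is only qualitative, and the granule signal could include cross-reactivity. I had better seed cells for a fresh knockdown to test the borrowed antibody too.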